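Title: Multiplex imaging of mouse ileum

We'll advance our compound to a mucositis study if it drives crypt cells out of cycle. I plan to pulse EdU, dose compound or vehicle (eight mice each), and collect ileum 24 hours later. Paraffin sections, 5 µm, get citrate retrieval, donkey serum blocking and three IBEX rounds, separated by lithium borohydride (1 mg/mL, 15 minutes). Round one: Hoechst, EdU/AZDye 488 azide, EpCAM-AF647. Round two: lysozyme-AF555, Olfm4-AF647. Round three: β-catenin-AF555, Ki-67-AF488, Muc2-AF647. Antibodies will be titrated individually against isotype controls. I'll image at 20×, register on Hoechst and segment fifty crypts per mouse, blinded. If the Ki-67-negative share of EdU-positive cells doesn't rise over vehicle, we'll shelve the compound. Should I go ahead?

Because a null result will shelve the compound, anything that makes an arrested cell look Ki-67-positive matters most. Timing is one candidate. Transit-amplifying cells cycle in roughly 12 hours, so one or two divisions will leave EdU readily detectable. Ki-67 declines over hours after exit, making 24 hours a reasonable interval for a prompt effect, and the vehicle group accounts for normal differentiation. Hoechst survives borohydride and should support registration.

Channel reuse deserves closer attention. Residual EpCAM, lysozyme or Olfm4 signal would lie mainly outside nuclei and would hardly affect the decision. EdU and Ki-67, however, are both nuclear and are read with essentially the same green fluorophore. A mouse nucleus contains roughly three billion thymidines. If the pulse covers 5% of replication and replaces a few percent of the thymidines in that DNA, it creates several million click sites. Directly labelled Ki-67 antibody might deliver roughly a hundred thousand to a million dyes per nucleus. Even allowing for incomplete click labelling and dilution by division, EdU could be around ten times brighter.

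Borohydride can reduce ordinary antibody staining with this dye to background, and two treatments precede round three. Nevertheless, the reagent decomposes in water and bleaching need not be complete. A residue of only a few percent of the EdU signal could rival weak Ki-67 staining. It would sit in precisely the nuclei being scored, making cells that had left the cycle appear positive. Arrested cells would also retain more EdU than dividing controls, so the error would be greatest where the compound worked. Individual antibody titrations against isotypes would not reveal this.

The study should go ahead with one change: image Ki-67 in the unused AF555 channel of round one, staining after the click reaction, so that the deciding measurement no longer depends on bleaching. The amount of carryover is uncertain, but its direction is clear, and the present layout carries a credible risk of shelving an active compound.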